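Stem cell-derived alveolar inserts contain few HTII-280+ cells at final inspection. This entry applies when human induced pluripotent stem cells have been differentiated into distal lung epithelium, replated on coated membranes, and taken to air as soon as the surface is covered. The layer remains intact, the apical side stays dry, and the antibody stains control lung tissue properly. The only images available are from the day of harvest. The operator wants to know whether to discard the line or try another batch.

Test the timing of the airlift before rejecting the line. In primary fetal alveolar cultures in small-molecule medium, type II cells build up after confluence, and submersion favors that increase. Those cultures benefit from 7–14 days submerged, followed by 7–14 days in air to mature junctions and surfactant production. Stem cell-derived cells may behave differently, and a harvest image cannot show whether the population failed to build or was lost.

1. Leave a set of inserts submerged, and stain on days 3, 7, 14, and 21.
2. Calculate 100 × HTII-280+ cells / total nuclei, and count positive cells per area.
3. If both rise after confluence, lift the next batch when they plateau and give it one to two weeks in air.
4. Compare it with equally old inserts lifted at confluence or kept submerged. Assess junctions and phosphatidylcholine separately from cell number.

Adopt the delay only if it helps your line. Otherwise, investigate the differentiation and the medium. Do not pass a batch on surfactant protein staining alone, since immature cells can also be positive.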